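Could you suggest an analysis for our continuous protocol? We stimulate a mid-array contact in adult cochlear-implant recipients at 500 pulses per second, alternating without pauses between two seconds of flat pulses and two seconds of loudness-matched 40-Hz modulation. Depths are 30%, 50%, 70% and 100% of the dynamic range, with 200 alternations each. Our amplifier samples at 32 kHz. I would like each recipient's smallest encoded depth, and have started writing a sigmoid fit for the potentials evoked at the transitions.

Base your answer on the 40-Hz steady-state response inside the modulated blocks. Transition potentials in implant users usually drop out below full depth even when the envelope is still encoded, so your sigmoid would return thresholds that are too high or indeterminate.

1. Inspect the raw pulses. Each artifact must end before the next pulse, 2 ms later. If your amplifier's filters smear it further, record again with faster sampling.

2. Use the mastoid opposite the implant, referenced to Cz. Before filtering, draw a straight line from about 100 µs before each pulse to a point beyond its artifact, ahead of the next interpolation window.

3. Establish that the remainder is neural, because residual artifact can pass a significance test. In everyone, record about five minutes each at 34, 37, 40 and 43 Hz at full depth. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 for latency in seconds. Expect 30–50 ms from the brain and nearly zero from the device. Phase should also agree across depths without sticking at 0° or 180°. List contaminated recipients as unmeasurable.

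4. Cut out the two-second modulated blocks, each holding 80 whole cycles. Drop the 5% with the largest peak-to-peak amplitudes and calculate each remaining block's complex Fourier coefficient at 40 Hz.

5. From the mean m and covariance S of the real and imaginary parts across N blocks, compute T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05.

6. Give the shallowest significant depth as an upper bound on encoding threshold, with the noise, SD/√N. Flag failures at deeper settings, and avoid extrapolating amplitude, which grows little with depth.

Evidence is thin beyond apical contacts and one make of implant, so check that random halves of your data agree. The bound is not a validated perceptual threshold, and a negative result cannot exclude encoding.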